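**Measuring perceptual agreement from word checklists**

When people with amputations describe touch evoked by nerve stimulation, they tick different words for the same stimulus, yet largely agree on which stimuli differ. Correlating their words can therefore badly understate agreement on where the sensation changes. With widely spaced stimuli, expect word proportions to share under a fifth of their variance between people, and distances between stimuli to share most of theirs. Compute distances within each person, then correlate them across people.

Suppose one person switches from "tapping" to "buzzing" exactly where another switches from "pulsing" to "tingling." Word-by-word correlation misses the shared change because it occupies different columns, and subtracting each word's baseline leaves it in those columns. Euclidean distances do not depend on which columns carry it.

Different word choices may reflect personal vocabulary, but that has not been shown, and people may really feel different things. Matching distances therefore do not establish matching sensations.

**Procedure**

1. Present each stimulus repeatedly in pseudorandom order, allowing any number of words. Thirty words and 20 presentations are workable.
2. Build each person's stimulus-by-word table of selection proportions, excluding unfelt trials and stimuli unfelt on over a quarter of presentations.
3. Optionally, consolidate correlated words by running principal component analysis per person, keeping 95% of the variance.
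4. Calculate each pairwise distance as d(a,b) = √Σₖ(x(a,k) − x(b,k))², where x holds the proportions or component scores.
5. If someone has several stimulation sites, a workable way to combine them is to divide each site's distance matrix by its maximum, then average.
6. Keep the n(n−1)/2 unique distances for n stimuli. Omit the diagonal, whose zeros match automatically.
7. Calculate Pearson's r between these distances for every pair of people.

**Interpreting agreement**

Descriptions change sharply between pulse frequencies of 20 and 50 Hz, and one such split may supply much of the agreement. Above 50 Hz, pulse width affects distances more than frequency does. Distances may partly reflect intensity or the number of words ticked.

Compare word and distance correlations against shuffled stimulus labels, overall and within clusters. If distances beat words and chance within clusters, report shared fine structure; if only overall, a shared split. If words agree equally well, use either. If neither beats chance, examine split-half reliability before concluding disagreement. Without this check, claim only coarse agreement.

The gain is known for electrically evoked touch described with people's own word definitions. It is not established for natural touch, subtle stimuli without a sharp split, or trained vocabularies.

If your question is which words people use, compare words directly. If it is whether their sensations change at the same places, compare distances.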